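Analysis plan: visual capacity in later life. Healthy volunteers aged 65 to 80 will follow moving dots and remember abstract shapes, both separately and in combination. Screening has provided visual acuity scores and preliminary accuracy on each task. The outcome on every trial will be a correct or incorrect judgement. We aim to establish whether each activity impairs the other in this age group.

A task performed inside another's retention interval can be protected at the other's expense. Inserting tracking between shape study and test could therefore conceal its cost, despite calibration.

Shapes and target rings will instead appear together for about 1.2 seconds, subject to piloting. During tracking, neutral placeholders will replace the shapes. Both probes will then appear simultaneously, and only afterwards will one randomly selected question be revealed. Single-task blocks will use identical displays.

We will calibrate speed and set size individually to 70% correct, using about 50 broadly spaced and 50 near-threshold trials per task. Each volunteer will supply roughly 250 responses per task under each of single and dual load.

Individual logistic regressions will include task, load and their interaction. Each cost is logit(single accuracy) minus logit(dual accuracy), with logit(p) = ln[p/(1−p)].

Support for this design is limited and may not transfer to shapes or older adults, so we will check ceilings and individual directions. A one-sided cost will prompt a review of timing and priority. Mutual costs will not identify the shared stage.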